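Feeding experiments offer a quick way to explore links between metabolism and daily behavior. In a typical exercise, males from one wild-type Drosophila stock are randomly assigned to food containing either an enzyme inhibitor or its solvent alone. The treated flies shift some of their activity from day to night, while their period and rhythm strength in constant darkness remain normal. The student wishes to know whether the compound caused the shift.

Compare the treated flies directly with the solvent group. Controls expressing unrelated proteins are needed when tim-Gal4 drives overexpression, because making even an irrelevant protein can shift day/night activity. These wild-type flies express no driven protein, so that concern does not apply.

Record both groups together and calculate (D − N)/(D + N) from each fly's mean day and night activity. Apply a two-sample test within each lighting condition, and inspect D and N individually. A reliable difference can be attributed to the compound, although it does not identify the compound's target.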